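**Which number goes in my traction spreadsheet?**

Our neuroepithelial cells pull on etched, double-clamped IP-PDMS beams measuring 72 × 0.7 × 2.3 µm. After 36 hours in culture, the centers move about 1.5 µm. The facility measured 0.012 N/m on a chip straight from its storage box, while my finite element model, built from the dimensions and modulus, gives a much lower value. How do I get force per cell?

**Best answer:** Neither value describes your beams in culture. Going from air into liquid can cut their stiffness around sixfold, after which incubation for two days makes little difference. Models lacking prestress miss in the opposite direction, landing three to eight times below wet stiffness, so don't use them as replacements or correction factors.

Ask the facility for lateral midspan stiffness in medium, then use F = kδ. Dividing by six suggests 3 nN for now, but that ratio rests on one fabrication recipe and stays provisional until you remeasure.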